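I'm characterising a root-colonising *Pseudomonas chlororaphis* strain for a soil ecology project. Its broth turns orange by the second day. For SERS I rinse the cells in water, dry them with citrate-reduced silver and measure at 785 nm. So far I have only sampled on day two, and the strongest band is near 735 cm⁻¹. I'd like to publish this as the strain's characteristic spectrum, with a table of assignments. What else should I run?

Sample younger cultures first. Washing clears the medium, but drying appears to release whatever cells hold at harvest. A secreted pigment can thus dominate at one stage and disappear from the spectrum while it is abundant in the broth. Your adenine-like band in an orange culture does not rule out a phenazine spectrum earlier on. This idea rests on limited, indirect evidence for pyocyanin in *P. aeruginosa*, so test it in your species.

1. Start cultures at OD 0.15 and follow their growth. Harvest in early exponential, late exponential and stationary phase, taking the times from your own curve. Late exponential phase is the one you must not skip.
2. Adjust each harvest to OD 0.3 and confirm by plating. Compounds probably compete for limited silver, so a severalfold density difference can change the pattern. Normalising will not fix that.
3. Wash the cells from 1 mL three times in water and mix with 80 µL of colloid. Dry 10 µL drops on foil for a fixed time between 90 and 180 minutes.
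4. Measure the ring with a spot about 60 µm wide, or average many positions.
5. Compare whole patterns with standards of your strain's phenazines and of nucleobases, all on your colloid. Guanine-, adenine- and uracil-related bands fall near 663, 735 and 799 cm⁻¹.
6. Run blank colloid, sterile medium and filtered final wash to check for carry-over. Also measure supernatant from cells mixed with colloid but never dried. Bands that appear only with dried cells support release during drying.
7. Record triplicates on three separate days, and choose a harvest time that reproducibly shows the features you need.

Publish the assignments with their growth phase, medium and cell density. If the spectrum hardly changes with phase, report that too, as some species behave that way.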